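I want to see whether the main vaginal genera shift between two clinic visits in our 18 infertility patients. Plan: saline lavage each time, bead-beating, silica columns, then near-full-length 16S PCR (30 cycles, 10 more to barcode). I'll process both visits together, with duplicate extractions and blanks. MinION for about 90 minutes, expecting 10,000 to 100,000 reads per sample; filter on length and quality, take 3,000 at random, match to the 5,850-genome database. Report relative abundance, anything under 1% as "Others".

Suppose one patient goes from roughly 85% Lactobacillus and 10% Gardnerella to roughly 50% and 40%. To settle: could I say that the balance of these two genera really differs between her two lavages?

My first thought is whether 3,000 reads are enough. At 85%, the binomial standard error is about 0.7 percentage points, and at 40 to 50% it is about 0.9. The difference between visits therefore carries a 95% margin of roughly 2 points, against shifts of 30 to 35. Even the smallest count, Gardnerella at 10%, is about 300 reads. Subsampling could miss a genus at 0.03%, but it cannot plausibly create this change.

A tighter bottleneck could come earlier, if only a few dozen templates entered the PCR. Vaginal lavage usually contains very roughly a million or more bacteria per millilitre, though, so even a small fraction of the extract should supply thousands of 16S copies or more. An unusually poor sample should show itself through discordant duplicates or a resemblance to the blanks.

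Then I consider amplification bias. Forty cycles in total will probably reach a plateau, some common 16S forward primers mismatch Gardnerella, and the genera differ in gene copy number and ease of lysis. These effects could distort their ratio severalfold, but they act in much the same way on both lavages when processed together. The Lactobacillus to Gardnerella ratio falls from 8.5 to 1.25, about sevenfold, and a constant bias cancels from that comparison. The bias itself would have to change about sevenfold between samples to explain the result. A switch in Lactobacillus species or a different template load might alter it modestly, but hardly that much.

So yes, with agreeing duplicates and clean blanks, I would say that the balance really differs between her two lavages, with Gardnerella higher relative to Lactobacillus in the second. I would report the percentages as shares of 16S reads, since they do not tell me whether Gardnerella grew, Lactobacillus declined, or both.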